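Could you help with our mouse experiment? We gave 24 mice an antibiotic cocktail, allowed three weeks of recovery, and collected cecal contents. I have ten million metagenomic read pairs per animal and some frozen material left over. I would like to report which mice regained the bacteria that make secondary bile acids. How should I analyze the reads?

Build your answer around baiE. Counting pathway genes is risky in depleted communities: short bowel patients can have baiA, baiB, baiCD, baiF and baiH together yet make almost no secondary bile acids, probably because other bacteria supply homologs.

First, collect all eight Bai proteins, where present, from Clostridium scindens, uncultured Oscillospiraceae, Dorea AM58-8, Eubacterium c-25 and known mouse carriers. Add homologs as decoys. A narrow collection makes negatives untrustworthy, and compensating with relaxed matching invites baiE-like genes from outside complete operons.

Next, require two independent fragments per gene, initially at 80% identity across 30 residues, and examine the mouse-by-gene table.

Score baiE plus either baiG or baiI as recovered, and none of the three as undetected. Review alignments for the remaining mice. If you must choose, follow baiE, because producers can lack baiG or baiI.

At your depth, a carrier at 0.1% yields only one or two baiE fragments, so early recovery could escape you. The rule has little validation even in people, so measure bile acids in some of that frozen material.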